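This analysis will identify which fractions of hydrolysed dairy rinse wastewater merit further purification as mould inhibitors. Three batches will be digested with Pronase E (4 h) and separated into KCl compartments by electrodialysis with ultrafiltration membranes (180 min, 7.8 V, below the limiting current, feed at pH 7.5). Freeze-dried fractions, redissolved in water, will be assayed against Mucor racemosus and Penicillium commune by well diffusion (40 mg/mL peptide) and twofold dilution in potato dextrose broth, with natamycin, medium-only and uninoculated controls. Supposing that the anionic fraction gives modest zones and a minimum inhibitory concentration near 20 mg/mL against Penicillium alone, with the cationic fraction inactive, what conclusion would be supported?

Let's ask what reaches the wells along with the peptides. Electrodialysis can shift compartment pH, so we might be seeing acid or alkali at work. But running below the limiting current minimises water splitting, and these moulds grow across a broad pH range. We would need to push the broth to roughly below pH 3 or above 9, despite dilution and buffering by the peptides. That is unlikely, and Penicillium is an improbable sole casualty of acidity. Measuring the pH of an inhibitory well would settle it.

Freeze-drying also concentrates KCl, so dosing by peptide could deliver considerable salt. Here the pattern helps us. Penicillium commune is a salt-tolerant cheese mould, generally more tolerant than Mucor, so osmotic inhibition should hit Mucor first. The cationic fraction was also collected in KCl and is inactive, although its salt-to-peptide ratio may differ. Salt is therefore a poor explanation.

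Small anions such as lactate and citrate could travel with the acidic peptides too. They are weak inhibitors of Penicillium, particularly when largely ionised, so we would need a great deal from a dilute rinse stream. They limit what we can say about the active molecule without changing which fraction we pursue.

We can conclude that the anionic fraction has weak, selective activity against P. commune and is the one that merits further purification, while the cationic fraction shows none at the concentrations tested. An MIC near 20 mg/mL makes it a lead rather than a practical preservative. Desalting, subfractionating and retesting will show whether the activity concentrates with particular peptides.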